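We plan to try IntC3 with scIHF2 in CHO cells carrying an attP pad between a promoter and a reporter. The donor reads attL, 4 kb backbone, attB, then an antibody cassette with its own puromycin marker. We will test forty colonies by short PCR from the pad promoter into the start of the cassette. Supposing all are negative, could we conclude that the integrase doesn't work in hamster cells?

**Best answer:** Your plasmid has two recombination sites, but your PCR recognises entry through only one. Whenever a reaction has several possible products and the test sees just one, success by another route looks exactly like failure.

Here the unseen route is attL. Opening the donor there would put 4 kb of backbone between your primers, so a short PCR would be blank, and you might abandon a working enzyme.

There is good reason to suspect this. In human cells, IntC3 given both sites preferentially joins genomic attP to attL, and inserts the whole plasmid without first removing the backbone. Nobody knows why, and the evidence is too narrow to assume that CHO cells behave alike.

To find out, draw this map: pad promoter, attP, backbone, unused attB, cassette, attL, pad reporter. Pair a pad promoter primer with a backbone primer, and a primer at the cassette's far end with a reporter primer. Draw and screen for attB insertion and insertion of a backbone-free circle too, using the same DNA. Then subclone any positives and sequence both junctions.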